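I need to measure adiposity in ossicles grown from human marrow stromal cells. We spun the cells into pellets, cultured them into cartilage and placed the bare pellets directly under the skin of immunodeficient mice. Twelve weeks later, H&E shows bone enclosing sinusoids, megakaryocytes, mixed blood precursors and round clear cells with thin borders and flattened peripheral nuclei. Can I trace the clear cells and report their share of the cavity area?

Yes, ordinary histomorphometry suits these samples. Clear spaces become suspect when cells are delivered in Matrigel, because remnants of the carrier can resemble fat and need perilipin and lipid stains to tell them apart. Your pellets went in bare, so there is no carrier to leave behind. The profiles you describe are typical adipocytes, and their neighbors are those expected in hematopoietic tissue.

Take sections at several evenly spaced levels through each ossicle and code the slides so that you are blind to the group. Outline the cavity, leaving out bone, and trace the intact adipocyte profiles. Exclude tears and vessel lumens as you would in a femur. Divide summed adipocyte area by summed cavity area and multiply by 100. Keep the same size and shape criteria throughout.

Calculate one value per ossicle, and account for ossicles that share a mouse in your statistics. You can report the result as adipocyte area fraction measured on H&E. A human-specific marker is needed only if you also want to attribute the fat to the donor cells.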